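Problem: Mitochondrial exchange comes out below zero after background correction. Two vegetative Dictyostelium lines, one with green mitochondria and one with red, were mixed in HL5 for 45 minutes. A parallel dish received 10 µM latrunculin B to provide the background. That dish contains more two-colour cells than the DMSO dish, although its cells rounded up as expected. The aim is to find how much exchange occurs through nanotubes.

Likely cause: In Dictyostelium, this dose of latrunculin B makes nanotubes roughly 25 times more common, and they can contain mitochondria. Microtubules may hold them up, so rounding does not show that they are gone.

Remedy: Take the background from cells in 50 µM cytochalasin D.

1. Set up vehicle, cytochalasin D, 10 µM latrunculin B and both drugs, with equal DMSO.
2. Incubate for 20–60 minutes at 22 °C, then collect live z-stacks without washing.
3. Count thin cell-to-cell links that run at least partly above the glass, covering about 1,000 cells per condition.
4. Confirm that links are plentiful with latrunculin alone and essentially absent from both cytochalasin dishes. Adjust dose or timing if they persist.
5. Subtract exchange in cytochalasin D from exchange in vehicle.

Caution: The evidence for these drug effects is limited, and a resulting fall in exchange has not been established. Cytochalasin can also hinder engulfment and movement. Call the difference cytochalasin-sensitive exchange, and film mitochondria crossing tubes before assigning a route.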